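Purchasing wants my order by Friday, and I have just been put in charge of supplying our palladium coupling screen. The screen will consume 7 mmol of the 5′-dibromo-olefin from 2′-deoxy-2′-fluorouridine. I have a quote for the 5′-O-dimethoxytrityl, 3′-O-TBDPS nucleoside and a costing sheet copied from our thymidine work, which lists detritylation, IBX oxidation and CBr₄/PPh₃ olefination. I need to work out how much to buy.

I cannot budget from thymidine yields. With this uridine, the listed route could turn most of my purchase into a polar dead end, perhaps through the base reacting with the aldehyde. I must insert N3 benzoylation, using benzoyl chloride and diisopropylethylamine in pyridine, ahead of detritylation. About two thirds should survive those two steps, and just over half of that should survive oxidation and olefination, leaving roughly 35%. Dividing 7 mmol by 0.35 gives 20 mmol. I will order that amount plus enough for a pilot to check the estimate.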